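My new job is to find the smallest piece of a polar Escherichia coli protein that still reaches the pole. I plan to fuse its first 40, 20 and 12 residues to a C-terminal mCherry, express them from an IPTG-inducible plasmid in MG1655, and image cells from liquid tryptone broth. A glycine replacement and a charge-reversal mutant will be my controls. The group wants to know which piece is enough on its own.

If I simply picked the shortest piece with red foci, I could credit it with something it only does with help from the tag. TlsN, the nine-residue N-terminal peptide of Tls, forms polar foci with mCherry in liquid-grown E. coli, but almost none with monomeric superfolder GFP (sfGFP). mCherry is nominally monomeric, and weak dimerization is a likely but unproven explanation.

Would my controls warn me? No, because TlsN-mCherry passes both. They show that the peptide is needed, which leaves open whether it is enough. My fragments may or may not behave like TlsN, so I should start with a design that would reveal it.

First, I will fuse each piece to monomeric sfGFP, confirming that it has arginine at position 206. This choice matters most, since my claim will rest on this fusion.

Second, I will build two dimerizing versions beside it, one with R206A and one with N149Y. Either change restores TlsN foci. Linker, vector and IPTG concentration will stay the same.

Third, I will score the fraction of cells with foci, using the full-length protein on monomeric sfGFP as my positive control. I need conditions where that control localizes. On 0.5% agar, full-length Tls disperses and even dimerizing tags fail to localize TlsN, so I will begin in broth.

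Fourth, I will blot for GFP to confirm that the fusions are intact and similarly abundant, because a degraded fusion could look diffuse too. I will also check that each tag alone stays diffuse.

Fifth, I will assay function separately. TlsN-mCherry reaches the pole without significantly inhibiting motility, so foci cannot vouch for activity.

A piece that localizes with monomeric sfGFP goes into my report as sufficient. One that localizes with both dimerizing variants but not the monomer goes in as sufficient when dimerized. I will clone the three green versions first.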